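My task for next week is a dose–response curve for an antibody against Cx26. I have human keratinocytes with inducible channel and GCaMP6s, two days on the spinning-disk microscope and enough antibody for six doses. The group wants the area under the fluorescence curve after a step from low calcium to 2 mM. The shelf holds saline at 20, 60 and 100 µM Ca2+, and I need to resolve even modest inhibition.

The curve forms when restored Ca2+ enters open hemichannels and the cells react. I expect a quick spike, then a prolonged wave topping out after 2–3 minutes, possibly from internal amplification. Most of my measuring range depends on that wave. The 20 µM bottle is tempting for channel opening, but it can wipe out the wave and leave modest inhibition unresolvable.

My default is therefore 60 µM, for 15 minutes at room temperature, after about 24 hours of induction. Little is known about how the limit varies between lines, so before spending antibody I will try all three bottles with and without 100 µM flufenamic acid, plus uninduced controls. I want two clear phases and the best separation.

Each confluent dish gets one recording at a frame per second: 20 seconds of baseline, ten minutes at 2 mM, then about 0.4 µM ionomycin, which should outshine both peaks. I will integrate the mean baseline-subtracted signal over those ten minutes and divide by the peak ionomycin increase. Halving that area need not mean that half the channels are blocked.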